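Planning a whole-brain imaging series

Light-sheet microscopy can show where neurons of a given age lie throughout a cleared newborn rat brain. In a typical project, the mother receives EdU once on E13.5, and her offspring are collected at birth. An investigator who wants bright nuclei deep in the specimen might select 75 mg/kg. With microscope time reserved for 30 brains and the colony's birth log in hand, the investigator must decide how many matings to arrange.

The birth log is a fair guide only if the label spares the litter. EdU harms cells as they continue dividing, and one maternal dose beyond roughly 25 mg/kg can lower the number born. Reduce the dose to 10 to 25 mg/kg before adding matings. This range generally preserves litter size while marking neurons distinctly. If deep nuclei look faint, improve permeabilization and click detection first. The boundary rests on sparse evidence, so check the earliest litters against the log, and inspect one cleared brain before scheduling the remainder.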